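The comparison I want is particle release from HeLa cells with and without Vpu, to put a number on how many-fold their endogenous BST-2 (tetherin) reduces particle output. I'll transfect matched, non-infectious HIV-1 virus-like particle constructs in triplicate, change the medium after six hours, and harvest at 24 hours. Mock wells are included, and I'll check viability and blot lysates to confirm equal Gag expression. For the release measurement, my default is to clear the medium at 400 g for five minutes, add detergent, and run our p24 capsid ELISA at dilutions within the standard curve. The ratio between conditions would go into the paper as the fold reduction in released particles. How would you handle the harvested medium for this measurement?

The number I need is a ratio of released particles, so p24 in the medium has to represent particles equally well in both conditions. Matched constructs and lysate blots cover expression, the medium change removes early carry-over, and dilutions within the standard curve cover saturation. The ELISA may read uncleaved Gag differently from mature capsid, but with the same Gag in both constructs I have no reason to expect Vpu to change that much.

What is left after five minutes at 400 g? Whole cells are removed, but particles, small debris and soluble capsid or Gag all remain. Once I add detergent, the ELISA cannot tell them apart. Tetherin holds budded particles at the cell surface, but it should not hold back protein that leaks from cells or is shed in other forms. Non-particle antigen could therefore be a minor share of the signal with Vpu and a major share without it, though results on this vary from lab to lab.

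Would that matter? Suppose the true particle signals were 100 and 5, and each well also contained 5 units of free antigen. I would measure 105 over 10, turning a twentyfold effect into roughly tenfold. Those numbers are only illustrative, but they show that a modest background can halve the answer, and that stronger restriction makes the distortion worse.

My controls do not exclude this. Mock wells make no Gag, so they cannot reveal this background. Equal lysate Gag is compatible with equal leakage, and good viability is not enough, because a few damaged, strongly expressing cells could rival the small particle signal without Vpu. Triplicates would simply reproduce the bias. The default would probably show the direction of the effect, but I want to publish its size, so I need to separate particles before lysing them.

I would keep the 400 g spin, pass the medium through a low-binding 0.45 µm filter, and pellet equal volumes through 20% sucrose at about 100,000 g for 90 minutes, treating both conditions identically. I would then lyse the pellets in equal volumes and run the ELISA, making sure the low, Vpu-negative samples remain within the standard curve. The figure for the paper would be the fold difference in pelletable p24 with and without Vpu.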